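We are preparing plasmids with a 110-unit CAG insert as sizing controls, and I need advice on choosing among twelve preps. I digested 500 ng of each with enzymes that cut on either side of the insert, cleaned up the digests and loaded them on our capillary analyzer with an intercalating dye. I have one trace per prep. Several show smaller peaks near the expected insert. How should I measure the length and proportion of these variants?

Minor peaks in a long repeat trace are only as dependable as the number of original molecules behind them. When expanded repeats are amplified from genomic DNA, that number may be far below the input, which could explain why local peaks move between PCRs and need independent replicate reactions. You loaded digested plasmid directly. Your signal comes from vast numbers of molecules in the prep itself, with no PCR in between, so one good trace per prep can be read in the usual way.

1. Check that the ladder and alignment markers were called correctly and that the insert peak is within the detector's linear range. Dilute and rerun any overloaded sample.
2. Identify the backbone and insert from the plasmid map. Look for uncut or singly cut plasmid, and repeat any incomplete digest.
3. Size each insert peak against the ladder. Subtract the flanking bases left by the enzymes and divide by three to estimate repeat number. Treat this as approximate, because repetitive DNA can migrate differently from the ladder.
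4. Apply the same baseline and detection threshold to all twelve traces, and integrate every resolved insert peak.
5. Convert areas to relative molar amounts. An intercalating dye reports roughly DNA mass, so divide each peak's mass estimate by its length in base pairs, or use the software's molarity column.
6. Divide each molar amount by the sum for all insert peaks, leaving out the backbone. Tabulate the length and proportion of every variant in each prep.
7. Choose the prep with the largest share of full-length insert, and confirm its repeat count by sequencing.

Store that prep in aliquots. Long repeats often contract during bacterial growth, so digest and check each new batch before using it as a control.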